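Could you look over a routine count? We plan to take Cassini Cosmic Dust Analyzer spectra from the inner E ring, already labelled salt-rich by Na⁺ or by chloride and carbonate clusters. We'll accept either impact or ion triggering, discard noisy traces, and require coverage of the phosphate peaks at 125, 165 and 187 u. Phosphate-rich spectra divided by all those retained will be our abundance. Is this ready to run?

Your count begins after another rule has decided who belongs. Whenever such a rule relies on features that some real members lack, those members vanish together, and the remainder looks more uniform than it is. Immunologists meet this with Thetis cells in mouse lymph nodes: requiring the standard marker discards many cells of the subset that makes least of it.

Your vulnerable marker is Na⁺. When that ion starts a recording, its own line is left out. Chloride and carbonate grains keep their label through their clusters, but phosphate grains lack those and apparently lose it. You would be filling the denominator with spectra from a mode that contributes little to the numerator, and phosphate would probably look nearly three times too scarce. Your quality cuts can't help, because the gap is at low mass.

So add one step before running. Get the trigger modes from the metadata and tabulate them against subtype. Expect about a third of salt-rich spectra to be impact-triggered. If phosphate is strongly concentrated there, use only those spectra for both parts of the fraction, with an exact binomial interval. This assumes that the subtypes trigger on impact equally often, so keep your original fraction as a low estimate and see whether your conclusions hold under both.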